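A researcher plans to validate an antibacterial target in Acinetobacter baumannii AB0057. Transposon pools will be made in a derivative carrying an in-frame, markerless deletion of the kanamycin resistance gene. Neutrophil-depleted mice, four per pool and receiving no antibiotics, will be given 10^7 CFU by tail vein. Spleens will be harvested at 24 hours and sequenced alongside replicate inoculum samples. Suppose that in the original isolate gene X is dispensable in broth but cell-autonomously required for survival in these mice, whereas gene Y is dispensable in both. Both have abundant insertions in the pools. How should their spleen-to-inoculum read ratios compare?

The pools are made in a derivative of AB0057, whereas the roles of X and Y are defined in the original isolate. Removing kanamycin resistance frees that marker for selecting transposon insertions, but could it also change how the strain behaves in mice?

To alter this comparison, the deletion would have to change the requirement for X or Y, or impair infection so badly that mutants were lost at random. Neither is likely. The gene's job is to protect against aminoglycosides, and these mice receive no antibiotics. An in-frame, markerless deletion should leave neighbouring genes undisturbed. Every mutant also shares the deletion, so any modest general effect on fitness cancels when relative abundances are compared. The derivative is a reasonable stand-in.

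**Gene X should have a much lower spleen-to-inoculum ratio than gene Y.** X mutants grow normally in broth and are well represented in the inoculum, but they fail to survive in the mouse. Because the defect is cell-autonomous, neighbouring bacteria cannot rescue them. After normalising for sequencing depth, their ratio should be well below 1, giving a negative log2 fold change whose size depends on how quickly they are cleared over 24 hours. Y mutants should keep pace with the pool, giving a ratio near 1. Individual insertions will fluctuate, but combining many insertions per gene across four mice should show X clearly depleted and Y essentially unchanged.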